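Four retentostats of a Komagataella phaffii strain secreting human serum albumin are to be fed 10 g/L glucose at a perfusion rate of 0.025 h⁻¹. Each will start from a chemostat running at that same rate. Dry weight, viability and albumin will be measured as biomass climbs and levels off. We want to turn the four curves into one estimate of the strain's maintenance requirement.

Switch every steady chemostat at about seven volume changes, or 7/0.025 = 280 hours, and pool only matched runs.

To see why, balance glucose supply against consumption. With negligible growth, production and death, 0.025 × 10 = mS × X, so viable biomass X approaches 0.25/mS. Maintenance, mS, reflects how cells adapt, which medium washout does not fix. Roughly another week of chemostat growth can lower viability and nearly double mS, roughly halving X. Pooling unequal durations therefore mixes different physiologies. Evidence for that size is sparse, so check it with replicates at two durations.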